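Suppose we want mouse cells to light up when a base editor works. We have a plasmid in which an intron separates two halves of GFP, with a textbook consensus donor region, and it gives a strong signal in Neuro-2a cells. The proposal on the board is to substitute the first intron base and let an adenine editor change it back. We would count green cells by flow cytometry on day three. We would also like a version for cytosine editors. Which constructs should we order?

Order constructs with two hits, because the one on the board will probably glow before any editor arrives. You learned that the first two intron bases are invariant, and mutations there do cripple natural genes. Yet in a transfected reporter with consensus flanks, changing either one leaves a substantial positive population, sometimes close to the parent's. That includes donors you would hardly ever find in a genome. The likely explanation is that the flanks maintain U1 pairing, and high copy number makes imperfect splicing sufficient.

Start by comparing three things with consensus: the last exon base, the two donor bases, and intron positions three to six. Then count. One donor change with good flanks stays on. Two donor changes turn it off, and so does one donor change with an altered flank. Be careful about altering both flanks, since that can silence even a normal donor.

Now choose a two-hit state that a single edit converts to a tolerated one-hit state. Notice that you never have to recover the canonical donor. A suitable double mutant can even serve both editors, with each repairing a different position. For your permanently dark control, change both donor bases.

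Next, clone several candidates and their expected edited products. Transfect them into your Neuro-2a cells without editor, alongside the parent and with a transfection marker. Keep the pairs whose off state is at background and whose on state is strong.

Then add the editor. Your signal is the percentage positive with editor divided by the percentage positive for the cloned on state, under identical gates. Give intensity too, because percentages saturate. Confirm that nickase or nuclease alone produces nothing. Sequence the edited reporters, and clone and test any bystander products, because an edit in the adjacent exon can destroy fluorescence.

Finally, these rules come from one overexpressed intron in two cell lines. Brightness, splicing efficiency and the junction used need their own measurements, and weak donors, endogenous genes and patient variants need separate testing.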